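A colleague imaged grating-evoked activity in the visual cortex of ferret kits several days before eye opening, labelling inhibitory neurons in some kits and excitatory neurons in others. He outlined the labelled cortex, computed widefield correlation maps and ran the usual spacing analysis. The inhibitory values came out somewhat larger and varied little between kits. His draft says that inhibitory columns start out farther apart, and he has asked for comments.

The claim needs one more control. Wavelet fits can assign plausible spacings to maps without columns, apparently from the outline itself, so low variability may only reflect similar outlines. Replace each kit's map with a uniform one inside the same outline and refit identically. Should your code subtract the mean, use a noise-matched, nonperiodic decay. For each cell type, report real and null wavelengths, a paired test and the difference's confidence interval. Keep your conclusion only if both types show repeating patches and depart from their nulls. Otherwise, write that evoked spacing could not be established for the failing type.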